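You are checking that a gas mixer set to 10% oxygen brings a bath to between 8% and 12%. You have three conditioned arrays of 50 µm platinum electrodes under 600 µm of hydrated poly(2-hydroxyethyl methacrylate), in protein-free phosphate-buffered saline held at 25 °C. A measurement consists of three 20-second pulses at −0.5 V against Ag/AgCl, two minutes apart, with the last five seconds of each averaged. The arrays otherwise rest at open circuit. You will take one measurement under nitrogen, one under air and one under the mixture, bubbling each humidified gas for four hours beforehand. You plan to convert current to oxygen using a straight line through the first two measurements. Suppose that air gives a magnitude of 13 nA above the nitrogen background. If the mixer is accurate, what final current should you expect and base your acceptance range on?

Oxygen reduction current should be proportional to oxygen partial pressure, provided the gel has equilibrated and every pulse samples it in the same way. Is four hours enough for 600 µm of hydrogel? Taking a diffusion coefficient of 10⁻⁶ cm²/s, about a twentieth of that in water, I get a slowest relaxation time near 25 minutes. Four hours allows almost ten of those, so very little memory of the previous gas should remain.

During a pulse, depletion spreads over tens of micrometres, and its characteristic distance would be only about 200 µm even in water. It stays within the gel, so differences in bubbling should hardly matter. The current may still be falling at 15 seconds, and recovery between pulses may be slightly incomplete, but both effects scale with oxygen concentration. Identical timing carries them into the calibration slope, and resting at open circuit consumes essentially no oxygen.

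Two points cannot demonstrate linearity, so I am relying on the chemistry. Diffusion is linear in concentration, and oxygen reduction on platinum is approximately first order, while the buffer limits pH changes at these small currents. Conditioning, constant temperature and the absence of protein leave little reason for substantial drift. An imperfect zero would also matter little: even 0.5% oxygen remaining under nitrogen would make a true 10% read about 9.7%. Humidification dilutes air and the mixture by the same 3%, which cancels in their ratio.

None of these effects seems likely to approach a tolerance of one fifth of the target. With air at 20.9% oxygen, the slope is 13 divided by 20.9, or 0.622 nA per percentage point. I would go ahead as planned and expect a magnitude of about 6.2 nA above the nitrogen background, accepting 5.0 to 7.5 nA above that background. I would not be surprised by a discrepancy of a few tenths of a nanoampere, but I am confident that an accurate mixer will pass.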